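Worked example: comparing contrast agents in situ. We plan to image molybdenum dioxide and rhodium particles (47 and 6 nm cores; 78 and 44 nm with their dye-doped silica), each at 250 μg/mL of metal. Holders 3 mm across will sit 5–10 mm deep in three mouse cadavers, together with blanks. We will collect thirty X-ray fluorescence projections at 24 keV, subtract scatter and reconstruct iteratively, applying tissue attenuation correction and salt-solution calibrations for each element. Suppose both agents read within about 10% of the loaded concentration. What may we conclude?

The salt standards lack silica, so I first wonder whether the shells absorb the outgoing fluorescence. They are about 16 and 19 nm thick, whereas the Mo and Rh Kα lines, at 17.4 and 20.2 keV, have attenuation lengths in silica of roughly a millimetre or more. Each shell removes only around a thousandth of a percent. Even counting all the silica in the rhodium suspension, roughly 15–20 mg/mL, I estimate a loss of about 1% across the holder. Tissue absorbs much more, and that is being corrected.

Could the dye, coating or suspending liquid alter the signal chemically? They might oxidise or dissolve some molybdenum dioxide, but the metal stays in the holder and its K-shell emission is essentially indifferent to chemical form. The dye emits only optical light. The 24 keV beam also clears both K edges, at 20.0 and 23.2 keV, and separate calibrations account for the differing sensitivities.

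I would conclude that both coated agents can be quantified to about 10% at 250 μg/mL in 3 mm targets under 5–10 mm of mouse tissue, using salt calibrations without a shell correction. That supports both as contrast agents under these conditions, while detection limits and behaviour in living animals remain separate questions.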